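A fatty film five nanometres thick can look twice that under a scanning ion-conductance microscope. The instrument's pipette hovers above the sample, and it dips closer over the strongly charged support than over a weakly charged film. The difference in clearance is reported as extra thickness.

Brain scanners have a comparable problem. The ALPS index estimates water movement along the spaces around vessels, but nerve fibres crossing in that direction boost the same signal. A brain with more crossings appears to have better flow. In each case, two ingredients emerge as one number.

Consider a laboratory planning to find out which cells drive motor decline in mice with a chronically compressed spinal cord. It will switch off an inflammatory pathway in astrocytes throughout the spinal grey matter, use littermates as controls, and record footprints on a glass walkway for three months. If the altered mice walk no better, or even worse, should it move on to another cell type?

The intervention is broad, and the verdict rests on one number with several ingredients. Whenever an incidental ingredient differs between groups, it can hide or overturn the difference of interest.

Spinal grey matter handles sensation as well as movement, so pain could do to footprints what charge does to height and crossing fibres do to flow. If the altered mice hurt more, the laboratory might acquit the very cells driving the decline.

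Though evidence is limited, an intervention can preserve motor capacity while increasing sensitivity, and the resulting short, wide steps are probably self-protection. No formula subtracts this, so the next experiment needs other measurements. Test responses to a fine filament and to tail heating alongside gait, at baseline and every fortnight, including sham-operated mice. Then judge capacity by swimming, which spares the paws, and by time on an accelerating rod, introduced only at the end because practice might itself be treatment.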